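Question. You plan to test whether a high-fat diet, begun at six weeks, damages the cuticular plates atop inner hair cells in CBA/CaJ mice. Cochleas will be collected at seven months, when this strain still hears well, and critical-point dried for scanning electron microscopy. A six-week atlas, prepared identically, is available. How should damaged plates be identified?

Model answer. Drying shrinks tissue, but atlas and samples share that treatment. The harder problem is that a diagnosis would rest on appearance, and unrelated processes can look alike. In gas-detector maps of radioactivity, air pockets make spots that pass for radioactive particles, probably through electrical discharge.

Here the impostor could be a normal older plate, so the diet would be blamed for age. In wild-type FVB/NJ mice, plates can enlarge and grow a small knob by about four months despite good hearing, resembling pathological swelling. That comes from one colony and is unexplained, so in CBA/CaJ it is only a suspicion.

To settle it, set criteria from normally fed seven-month mice at the same cochlear position, recording area and knobs separately. Examine ambiguous bulges in radial sections by transmission electron microscopy. Uniformly dense matrix favours a normal plate, whereas a broken or displaced plate indicates damage.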